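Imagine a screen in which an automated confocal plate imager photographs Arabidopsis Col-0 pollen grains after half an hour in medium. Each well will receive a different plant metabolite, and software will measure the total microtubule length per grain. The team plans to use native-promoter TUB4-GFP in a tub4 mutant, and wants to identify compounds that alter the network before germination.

**1. Why might the screen miss active compounds?**

Even untreated Arabidopsis grains show mostly diffuse tagged tubulin, leaving the software little to trace. Substituting LAT52-driven EB1 fusions doesn't help.

**2. What makes the network visible?**

The MAP4 microtubule-binding domain reporter LAT52::mCherry-MBD labels hydrated grains and tubes. A line with moderate signal serves well.

**3. What should the team do first?**

Laboratories report differing results, so confirm in control wells that 15 minutes in 1.5 μM oryzalin erases the filaments while DMSO spares them. Then run the screen with the MBD line.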